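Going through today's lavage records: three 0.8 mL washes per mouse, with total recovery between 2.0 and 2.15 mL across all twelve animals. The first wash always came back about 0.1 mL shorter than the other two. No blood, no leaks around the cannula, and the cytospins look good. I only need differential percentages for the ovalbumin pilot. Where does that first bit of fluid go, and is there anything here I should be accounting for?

That first bit stays in the lung, wetting the airways and filling alveoli that don't drain, with a little left in the cannula. Later washes enter an already wet lung, so they return more completely. Your recovery of 83 to 90% is good and consistent, and differential percentages need no volume correction.

You can go straight on to counting:

- Score 300 to 400 cells per cytospin, blind to group.
- Cross the whole spot, since cell types can distribute unevenly between the centre and edge.
- Report the wash volumes and recovery range in your methods.

For the full study, take a total cell count before spinning, because a large eosinophil influx lowers the macrophage percentage even when macrophage numbers haven't fallen.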